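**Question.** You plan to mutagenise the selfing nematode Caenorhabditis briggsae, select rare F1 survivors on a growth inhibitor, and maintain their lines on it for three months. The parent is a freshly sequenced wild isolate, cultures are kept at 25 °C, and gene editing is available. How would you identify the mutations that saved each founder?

**Model answer.** Natural polymorphisms might seem the main obstacle, but the parent's sequence lets us subtract them.

More important is the prolonged breeding, which favours descendants rid of anything harmful. Similarly, plasmids encoding bacterial antiviral defences can emerge from cloning inactivated, possibly because working copies hurt the host.

Here, a founder could survive by being heterozygous for two recessive loss-of-function mutations in one pathway. If one protects alone when homozygous, and the other is homozygous lethal, selection may fix the first and purge the second. We would credit one gene instead of two. Such loss is only inferred in C. elegans, so here it is a suspicion to test.

Freeze the first descendants and sequence them before backcrossing, even if later animals breed true and one gene rescues them. Retain heterozygous variants, including those in essential genes. Map and recreate the candidates, then score many single and double heterozygotes at the screening dose. Survival of only the doubles would support a two-gene founder.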